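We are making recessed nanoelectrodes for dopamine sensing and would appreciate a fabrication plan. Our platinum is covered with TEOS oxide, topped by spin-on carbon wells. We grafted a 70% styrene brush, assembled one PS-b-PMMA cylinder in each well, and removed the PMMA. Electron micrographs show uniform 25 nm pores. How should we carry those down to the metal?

Plan on breaking through buried PS before etching oxide. Despite its styrene content, your brush can leave TEOS attracting PMMA while the carbon attracts PS. The bottom then acquires a PMMA coating of its own, and the connected PS blocks seal off each pore, potentially for tens of nanometers.

Section a spare chip for TEM, since overhead images cannot give this thickness. Divide it by the oxygen etch rate inside the pores, add overetch, and verify sufficient mask height. Run that directional plasma, follow with your fluorocarbon etch, then strip and inspect the openings.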